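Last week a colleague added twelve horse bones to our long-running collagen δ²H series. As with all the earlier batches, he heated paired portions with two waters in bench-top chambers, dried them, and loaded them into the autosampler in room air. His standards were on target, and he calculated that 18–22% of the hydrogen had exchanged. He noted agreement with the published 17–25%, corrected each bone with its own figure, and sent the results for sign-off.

The bench-top chambers and transfer through air make this an offline measurement, like most of those behind the published range. That range becomes a poor guide when collagen is equilibrated in an evacuated autosampler at 60°C for two hours and analysed without air exposure, which tends to give about 6%. His procedure gives no reason to expect that lower figure, so his comparison is appropriate. Laboratories disagree on the fraction, making it worth checking for each sample, and he has already done so. The results can be signed off as submitted.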